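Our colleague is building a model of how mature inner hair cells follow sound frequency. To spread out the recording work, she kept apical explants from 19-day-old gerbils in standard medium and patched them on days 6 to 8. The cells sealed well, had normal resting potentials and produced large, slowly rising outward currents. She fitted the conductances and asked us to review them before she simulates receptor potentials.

Refit the model to freshly dissected cells before running any simulations. Gerbil inner hair cells remain patchable for eight days or more, but they regress in standard medium. Millimolar calcium shuts most transducer channels at rest, and without that depolarising input the fast BK current is gone by around day 5. Her slow outward current is probably the remaining delayed rectifier, so the model would respond too sluggishly.

The resting potentials offer little reassurance. The immature inward rectifier I_K1 returns, at roughly 100 pA by day 8, and can hold the cell at much the same voltage.

She can check her traces by reading the current 0.7–1 ms into a step from −84 to about −25 mV, where mature cells give nanoamperes. She should also look for inward current that activates on hyperpolarisation from −64 mV.

If culture is necessary, about 2.2 mM HEDTA, adjusted to give an endolymph-like 40 µM free calcium, retains more BK current. Supporting data are sparse, so she should validate such cultures against acute recordings.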